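Can cleaning a sample change the answer? Brain imagers delete frames spoiled by movement. Average motion in the surviving frames then omits the worst jolts, so a badly affected scan can look ordinary.

Marine ecologists collect microbes on sterilising filters. The smallest cells slip through and are poured away, leaving a census tilted toward larger types. The mechanisms differ, but each procedure selects what gets measured.

**Exercise**

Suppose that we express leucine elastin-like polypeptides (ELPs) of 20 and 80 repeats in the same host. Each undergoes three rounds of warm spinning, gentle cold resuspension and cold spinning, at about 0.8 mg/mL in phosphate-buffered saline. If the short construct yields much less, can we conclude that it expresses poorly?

**Solution**

No. Yield is measured after a separation that may treat the two products unequally, and whichever is preferentially rejected will seem scarce. The cold pellet corresponds to the deleted frames or the filtrate. If it holds the short ELP, we will blame the cells for a purification loss.

Although longer leucine ELPs redissolve readily, 20-repeat chains can remain aggregated well below the temperature at which they assembled, especially above roughly 0.4 mg/mL. Not every laboratory finds this, so run both fractions of a small cold spin on a gel. Limit time above the transition temperature, allow over 2.5 mL of ice-cold buffer per milligram, and bath sonicate on ice, starting with 30 minutes, before each cold spin.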